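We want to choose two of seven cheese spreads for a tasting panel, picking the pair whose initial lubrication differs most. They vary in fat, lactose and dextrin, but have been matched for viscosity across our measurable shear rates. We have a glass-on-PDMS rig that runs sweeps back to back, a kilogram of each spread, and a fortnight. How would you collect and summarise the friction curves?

One might fear that the screen would merely sort thick spreads from thin, but your viscosity matching largely removes that concern.

Think instead about what back-to-back runs do to the candidates. A screen that acts on its samples gives each a little processing with every reading. When some resist better than others, accumulated readings mix up what they were like at the outset with how readily they give way.

Sliding seems to do this to spreads, probably by releasing droplet fat into a lasting surface film. Peak friction tends to fall more in full-fat and lactose-containing recipes than in dextrin-rich ones. Late or pooled sweeps may keep the ranking, but can compress the gaps, so you could overlook your most contrasting pair.

Represent each candidate by the average first sweep from fresh aliquots, say five. Standardise handling and rest, and start recording without any running-in on the spread. Take three ascending sweeps each time, keeping separate means for the second and third to see which emulsions hold up and whether their order changes. First sweeps are closest to the intact product, though they haven't been shown to predict mouthfeel better. Large low-speed gaps may also go unnoticed by tasters, so choose your pair by comparing first-sweep friction both at the boundary peak and at preselected speeds within 2–200 mm/s, the range proposed for eating.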